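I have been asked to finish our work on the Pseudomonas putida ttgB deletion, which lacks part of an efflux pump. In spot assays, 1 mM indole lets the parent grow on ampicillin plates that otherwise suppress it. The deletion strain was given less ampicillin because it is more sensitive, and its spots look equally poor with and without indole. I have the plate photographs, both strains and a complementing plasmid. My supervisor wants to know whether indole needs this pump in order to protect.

The indole concentration that protects a strain can move when a gene is deleted. These photographs therefore show me one point on a curve whose peak could lie elsewhere, and lowering the ampicillin did nothing to locate it. Efflux mutants can need less indole than their parent. That evidence is qualitative and mostly from P. aeruginosa with ampicillin, so I must measure any shift myself.

First I will confirm an ampicillin dose for each strain that inhibits it sharply, and about equally, without indole.

Then comes the step that matters most. Each strain gets 0, 0.1, 0.25, 0.5 and 1 mM indole, with and without its ampicillin dose, making ten plates. If the deletion still shows nothing, I will add 0.05 mM, 2 mM if tolerated, and neighbouring ampicillin doses.

Indole vapour protects too, so each concentration gets its own box. Cells can consume small doses within hours, so I will read everything at 24 hours. I will count serial dilution spots, since broth MICs can miss protection that is clear on agar.

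With N(a,i) as the viable count at ampicillin dose a and indole dose i, protection is:

P(i) = log10[N(a,i)/N(0,i)] − log10[N(a,0)/N(0,0)]

Empty spots go in as detection limits, and I will flag doses where indole alone impairs growth. Stray colonies could be stably resistant, so I will regrow them without either compound and retest them.

Finally, I will compare whole curves. Repeatable protection anywhere means ttgB is not strictly required. A displaced peak suggests it affects the effective dose, and a smaller peak suggests it contributes. Only a flat curve across tolerated doses, restored by the plasmid, would support a requirement within that range. For today, all I can write is that protection was not detected at 1 mM.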